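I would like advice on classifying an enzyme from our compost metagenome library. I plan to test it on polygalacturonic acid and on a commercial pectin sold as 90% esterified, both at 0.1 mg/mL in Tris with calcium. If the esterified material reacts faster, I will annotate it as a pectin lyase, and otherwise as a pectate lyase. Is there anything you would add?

That ranking can follow molecular weight or change with concentration. Measure both substrates' methylation, size, galacturonic acid and acetylation. Add a sonicated portion of the pectin, verified as smaller but equally methylated, and assay all three at 0.1 and 2 mg/mL. If chain shortening speeds your enzyme, that portion will outrun its parent.

You can separate size from methylation by regression across about fifteen characterized pectins. Also run rate curves on large pectins near 0, 55 and 80% methylation. Assign the name only when the size-adjusted preference and the curves agree.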